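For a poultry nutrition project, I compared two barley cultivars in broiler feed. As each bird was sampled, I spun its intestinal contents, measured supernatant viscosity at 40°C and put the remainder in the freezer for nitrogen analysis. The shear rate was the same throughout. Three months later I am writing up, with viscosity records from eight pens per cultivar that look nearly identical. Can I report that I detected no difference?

These numbers arise because barley releases β-glucan into intestinal fluid, where the dissolved chains resist flow. A viscometer responds to whatever is in solution at the moment of measurement. Each value therefore reflects the diet, the bird and any handling up to that moment.

It follows that freezing matters when it comes before the reading. It can conceal almost all β-glucan thickening, probably through aggregation, making different diets look alike. In that case you would measure every group's thawed supernatant with and without heating at 80°C for 10 minutes.

Here, only the leftovers went into the freezer, after viscosity had been recorded. Storage cannot have affected those records, and fresh, unheated readings are the preferred physiological measure.

Proceed with the standard analysis. Take logarithms, average within pens, and compare cultivars using the pen as the experimental unit. The viscosity ratio is exp(mean ln A − mean ln B). If its confidence interval includes one, report no detected difference, giving the interval to show how large a difference remains plausible.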